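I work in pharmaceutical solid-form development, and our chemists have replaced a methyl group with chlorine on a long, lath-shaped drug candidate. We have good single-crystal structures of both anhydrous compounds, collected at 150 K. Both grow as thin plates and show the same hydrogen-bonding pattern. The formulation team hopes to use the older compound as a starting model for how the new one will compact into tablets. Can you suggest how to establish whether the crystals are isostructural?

Most people would first overlay the structures in Mercury and accept 15 matches out of 15. For laths like yours, that whole cluster may belong to one double layer. The next double layer could sit quite differently, which matters because slip between layers affects compaction. Simply switching to XPac is not enough, as it can announce 3-D similarity after pairing up only every other molecule. I would use both programs as follows.

First, give XPac the equivalent core atoms of the two compounds and leave its tolerances at their defaults. Display any 3-D construct, which is the repeating arrangement the crystals have in common, and look for molecules it passes over. Do this even though your forms are anhydrous, and however small the dissimilarity index is, because the index covers only what matched.

Second, open Crystal Packing Similarity in Mercury and allow molecular differences. Begin with a 20% distance tolerance and a 20° angle tolerance. Use no fewer than 20 molecules, and preferably 30 for this shape.

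Third, look at the overlay. Those cluster sizes are only a rule of thumb, and what counts is that you can see molecules beyond one double layer. Increase the size until you can. Examine near misses to judge whether they reflect unsuitable tolerances or a real rearrangement.

Fourth, note how many molecules matched together with the root-mean-square deviation, which likewise leaves out the failures. Transform the cells to a common setting and follow up any axis that has doubled.

If the construct omits nothing and the larger cluster matches entirely, tell the team that the crystals are isostructural. Quote the index, count and deviation, with your atoms and tolerances. If you have only run XPac, claim just a shared 3-D construct. If the programs disagree, tell them which layer or subset is conserved and what changes around it. Exchanging methyl for chlorine often preserves packing, but it is no guarantee.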